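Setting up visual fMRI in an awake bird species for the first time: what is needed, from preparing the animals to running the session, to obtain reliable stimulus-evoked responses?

Put most of your effort into rigid head fixation and gradual habituation, because motion is the usual reason for failure. Awake pigeon protocols are the best starting point.

Take an anesthetized anatomical scan to plan the holder and coil position. Implant a PEEK pedestal under anesthesia and analgesia, spreading the cement widely because avian skull is thin and air-filled. After at least two weeks of recovery, habituate in a dark mock scanner with a cloth jacket, adding head fixation and recorded noise, and building from 10 to 60 minutes over two to three weeks. Leave the sternum free for breathing.

Deliver LED light to each eye separately through optical fibers. Start with 2 to 8 Hz flashes, 20 seconds on and 40 off, eight times per run. Monitor respiration and temperature, and check by infrared camera that the eyes stay open.

Habituated birds can doze, probably weakening responses. If approved and safe for your species, withhold water overnight, give a sip with each stimulus (0.2 ml for pigeons) and restore access afterward. Drinking barely moves a rigidly fixed head. Reward adds its own activity, so log jaw movements, analyze primary visual areas and check against light-only and water-only trials.

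Use a close surface coil, careful shimming, roughly 0.5 mm in-plane resolution, 1 mm slices and a 2 second TR. Start with single-shot RARE, or try spin-echo EPI, since skull air spaces cause dropout in gradient-echo EPI.

Censor motion and fit a flexible response shape, since mammalian timing may not apply. Look for mainly contralateral responses in the entopallium, Wulst and tectum, and confirm them on a second day before trying complex stimuli.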